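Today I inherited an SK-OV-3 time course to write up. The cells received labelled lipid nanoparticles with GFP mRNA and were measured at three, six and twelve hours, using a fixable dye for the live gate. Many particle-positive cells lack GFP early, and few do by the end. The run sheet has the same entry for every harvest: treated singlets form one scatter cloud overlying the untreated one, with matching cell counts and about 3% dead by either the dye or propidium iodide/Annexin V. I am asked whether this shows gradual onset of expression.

What could make gradual onset the wrong description? Lipid nanoparticles sometimes injure part of a culture, producing cells that fall in forward scatter, stay bright for particles and hardly express. If the fixable dye overlooks them, they pass for slow starters, and their later loss passes for catching up. For that to be happening here, I would need a second scatter population in the treated wells, with propidium iodide and Annexin V revealing more damage than the dye does.

The run sheet answers this. At each harvest, treated cells look just like untreated ones, the stains agree, and no cells have gone missing. There is no hidden damaged group to remove, so I will keep the existing live gate and will not ask for a repeat.

I will set the GFP threshold on untreated cells, then plot the percentage expressing and the median GFP intensity against time, with particle uptake underneath. The write-up will say that viable cells take up particles early and reach detectable expression over the following hours. One sentence on viability will be enough.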